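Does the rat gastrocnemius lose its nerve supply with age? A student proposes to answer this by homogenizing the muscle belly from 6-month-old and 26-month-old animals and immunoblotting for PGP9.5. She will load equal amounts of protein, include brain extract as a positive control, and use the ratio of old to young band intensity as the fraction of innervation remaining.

**1. Why might the ratio misrepresent innervation?**

Nerves form very little of this sample, and the lysate pools every cell. In mouse heart, myocytes produce around three quarters of the PGP9.5, also called UCHL1. Whether rat leg muscle behaves that way is something she has to check. If nerves gave a fifth of her band, halving them would reduce it by just 10%. Equal loading and brain extract cannot identify the source.

**2. How should she check the source?**

She should keep tissue from both ages and co-stain sections for PGP9.5 and sarcomeric α-actin, with an isotype control and unchanged exposures. Muscle staining above background means that the band includes muscle protein. Even invisible amounts can add up across a whole muscle.

**3. What should she measure and report?**

She should first try an independent marker, such as vesicular acetylcholine transporter for cholinergic endings, measuring nerve area outside muscle cells per muscle area in matched regions. Unless the band proves to follow nerves, she should report it as total muscle UCHL1 and compare the ages using the sections.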